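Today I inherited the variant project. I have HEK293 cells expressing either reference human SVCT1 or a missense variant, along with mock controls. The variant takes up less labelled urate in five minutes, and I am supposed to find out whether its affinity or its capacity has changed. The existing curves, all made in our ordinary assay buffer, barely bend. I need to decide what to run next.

Nearly straight curves arise because neutral buffer dissolves too little urate to saturate SVCT1. At pH 10, I can reach 1.5 mM. My instinct is to halve the expected uptake for dianion formation, then subtract more for stress, but SVCT1's five-minute urate uptake stays roughly unchanged.

That tolerance rests on sparse evidence, and my variant could differ. I'll compare mock-subtracted uptake of 10 µM urate at pH 7.4 and 10 for each construct, matching sodium. If uptake holds and cells stay intact, I'll run alkaline curves and label the constants accordingly.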